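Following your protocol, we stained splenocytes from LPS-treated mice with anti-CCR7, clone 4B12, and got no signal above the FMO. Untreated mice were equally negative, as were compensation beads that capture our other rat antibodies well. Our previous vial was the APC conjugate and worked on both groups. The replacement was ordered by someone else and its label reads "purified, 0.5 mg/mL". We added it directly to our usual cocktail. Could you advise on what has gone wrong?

The replacement antibody almost certainly has no fluorophore. "Purified" means unconjugated, so it can bind CCR7 but gives no APC signal. That explains why both groups match the FMO and why the beads are negative too, since they capture the antibody regardless of CCR7 expression.

To confirm, look up the catalogue number on the vial. You can also incubate beads with it, wash, and add a fluorescent anti-rat IgG, alongside beads given secondary alone, because some capture beads bind the secondary directly. A clear increase shows that the antibody is present and simply unlabelled.

Your options, in order of preference, are these:

1. Reorder 4B12 as the APC conjugate. This restores the panel you know works and keeps the results comparable. Titrate the new lot around your previous concentration, and borrow some if the experiment is urgent.

2. Use the purified vial with a secondary. Stain with it alone first, starting at about 5 to 10 µg/mL (1:100 to 1:50), wash twice, and add APC anti-rat IgG for 20 to 30 minutes on ice. Wash again, block free binding sites with 2 to 5% normal rat serum for 10 minutes, and then add your remaining cocktail. The order matters because the secondary would detect your other rat antibodies. That includes the usual rat anti-CD16/32 Fc block, so use mouse serum at the start instead. Choose a mouse-adsorbed secondary to avoid staining B cells, and include a secondary-only control.

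3. Label it with an APC conjugation kit. This requires a compatible buffer without carrier protein and a fresh titration, so it is rarely worthwhile for one vial.

Whichever you choose, 4B12 generally stains best at 37°C for about 30 minutes, before the cold surface stain. Naive T cells from an untreated spleen make a good positive control. The other markers from this run should still be usable, but record CCR7 as not measured, and add the conjugate's catalogue number to your ordering list.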